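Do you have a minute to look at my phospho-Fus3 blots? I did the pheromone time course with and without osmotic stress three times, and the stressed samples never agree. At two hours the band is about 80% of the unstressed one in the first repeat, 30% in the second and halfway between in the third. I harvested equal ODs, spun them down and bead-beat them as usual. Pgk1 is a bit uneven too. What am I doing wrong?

The likeliest problem is the harvest. Fus3 phosphorylation can change within minutes, so it drifts while live cells are spun and lysed. Stressed samples are especially vulnerable, because any wash or buffer without the osmolyte gives them a second shock. I'd tackle things in this order:

1. Kill the cells before spinning. Pipette culture straight into cold TCA to 10 to 20% final and leave it on ice for at least ten minutes. Pellet, bead-beat in TCA, wash the precipitate with cold acetone and heat it in SDS sample buffer. If the dye turns yellow, add a little Tris base.
2. Fix the normalization. Shmooing and shrinkage both change light scattering, so equal OD doesn't mean equal protein, which may explain the Pgk1. Load by a compatible protein assay, normalize to a total protein stain, and run a twofold dilution series to check linearity, since Pgk1 saturates easily. Probe total Fus3 too, because pheromone induces the protein itself.
3. Make the cultures match. In a BAR1 strain, small differences in density change how much alpha factor remains at two hours. Start at the same OD, around 0.2, use one pheromone stock, and keep the timing of the stress identical. Check an aliquot with methylene blue as well, since a variable dead fraction in the combined treatment would dilute your signal. If many cells stain and you're using sorbitol, try 0.5 to 0.75 M KCl, which tends to kill fewer alongside high-dose pheromone.

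To find the culprit quickly, take one stressed and one unstressed culture at two hours and harvest each in triplicate by both methods. If only the TCA samples agree, it was handling. If both sets are tight, look at differences between days, and if both scatter, look at extraction, loading and transfer. Rerunning your three existing sets on one gel is also a cheap test of the blotting.

If TCA extracts give you trouble, filter the cells rapidly, freeze them in liquid nitrogen and lyse in hot SDS buffer. I wouldn't average the current repeats into an effect size yet.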